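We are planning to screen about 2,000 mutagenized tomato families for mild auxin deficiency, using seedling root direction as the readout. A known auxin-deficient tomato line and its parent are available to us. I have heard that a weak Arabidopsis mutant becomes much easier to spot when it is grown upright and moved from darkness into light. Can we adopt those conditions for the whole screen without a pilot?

No, run a pilot first. In Arabidopsis wei8-1, three dark days and four light days on vertical plates severely disturb gravitropism and cause root meristems to degenerate, while wild type stays healthy. Flat, softer plates give a milder defect. Tomato could well respond similarly, but 2,000 families is too much to stake on that expectation.

Sow your deficient line beside its parent on 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, pH 6.0, leaving room for the larger seedlings. Germinate them as you normally would for tomato, holding the plates vertical for three days in darkness at 22 °C and four in continuous light. Divide each root's downward base-to-tip distance by its length, so that straight downward growth scores one. Also count degenerated meristems in tips stained with propidium iodide.

If the two lines overlap, verify the seed and adjust the conditions. Launch the screen only once they separate clearly, include both in every batch, and confirm hits by auxin measurement or rescue.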